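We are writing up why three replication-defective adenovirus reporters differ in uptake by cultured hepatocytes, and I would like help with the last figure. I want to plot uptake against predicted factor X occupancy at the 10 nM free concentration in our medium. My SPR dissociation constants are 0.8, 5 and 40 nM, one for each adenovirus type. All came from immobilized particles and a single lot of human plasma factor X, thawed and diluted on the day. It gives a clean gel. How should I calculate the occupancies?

For independent sites, occupancy is [FX]/([FX] + KD), but remeasure those constants before plotting it. Plasma factor X (FX) can contain enough active factor Xa to upset SPR on some adenovirus types while leaving others alone. Your horizontal axis could therefore partly reflect sensitivity to a contaminant. Neither a single lot nor a clean gel excludes that.

1. Inactivate the Xa first, as this matters most. Bring thawed FX to 125 µM GGACK, an irreversible active-site inhibitor, and leave it on ice for 30 minutes. Use this preparation for all three reporters. It still binds hexon through its Gla domain.
2. Remove excess inhibitor by dialysis at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Dialyze the particles separately against the same recipe.
3. Verify inactivation with a chromogenic Xa substrate, and quantify the FX. An A280 of 1.16 over 1 cm corresponds to 17 µM.
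4. Add 0.1% bovine serum albumin and 0.05% polysorbate 20 to fresh buffer for the run. After a pilot, prepare at least four concentrations around each KD, one in duplicate.
5. Load a new chip sparingly, at roughly 300–5,000 response units, because the old surfaces may be damaged. Flow at 50 µL/min and record one long dissociation for tight binders.
6. Regenerate for two minutes, substituting 3 mM EDTA for the buffer's calcium and magnesium, then re-equilibrate for one minute.
7. Fit reference- and blank-subtracted curves globally to a 1:1 model. Carry KD = koff/kon into the occupancy formula only where the fit holds.

Your original values may survive. The concern comes from practical experience without comparative data, and capsid cleavage is an unproven explanation, so no correction factor exists. Running inhibited and mock-treated FX over separate fresh surfaces of each reporter will tell you whether any point would have moved.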